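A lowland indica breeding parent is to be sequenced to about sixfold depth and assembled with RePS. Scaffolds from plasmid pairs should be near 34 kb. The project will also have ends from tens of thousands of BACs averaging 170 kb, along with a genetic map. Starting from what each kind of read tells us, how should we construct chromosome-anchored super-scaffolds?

An end pair specifies the relative orientation and approximate separation of two reads. It says nothing about what lies between them. Plasmid pairs cover short distances and join nearby contigs, whereas these BAC pairs connect scaffolds about 170/34 = 5 places apart.

Number the scaffolds in their true order. Pairs might connect 1, 6 and 11 in one chain, and 3, 8 and 13 in another. Each chain would count the other's sequence as gaps, so adding their lengths would count much of the region twice. This is probably why direct BAC linking in rice with RePS can nearly double the span, although the treatment of long gaps may also matter. The inflation can occur even with dense ends.

What is missing is information about immediate neighbors. A close, collinear relative carries it, and using an existing assembly requires no new sequencing. A fragmented draft can serve, probably because its breaks mostly lie elsewhere. This leads to the following procedure.

1. Complete plasmid scaffolding and obtain a japonica draft of around 6x coverage.
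2. Align the assemblies. Join indica scaffolds that unique anchors place consecutively on japonica, demanding at least two pieces of evidence per join.
3. Adopt order, orientation and approximate gap lengths, without copying any bases. Since those gaps reflect japonica, exclude them when estimating genome size.
4. Apply the BAC pairs to the lengthened scaffolds, then anchor to the map.
5. Divide total span, including gaps, by an independent genome size estimate. A ratio well above one indicates inflation.
6. Examine marker order within super-scaffolds, remembering that this does not validate local joins and that borrowed order can mask rearrangements.

The procedure as a whole yields megabase super-scaffolds largely consistent with the map. Highly repetitive reads remain outside the assembly, and roughly a tenth of assembled sequence, containing very few genes, stays unmapped.

Unless direct linking passes on span, placement and local order, bridge with japonica and then add the BACs.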